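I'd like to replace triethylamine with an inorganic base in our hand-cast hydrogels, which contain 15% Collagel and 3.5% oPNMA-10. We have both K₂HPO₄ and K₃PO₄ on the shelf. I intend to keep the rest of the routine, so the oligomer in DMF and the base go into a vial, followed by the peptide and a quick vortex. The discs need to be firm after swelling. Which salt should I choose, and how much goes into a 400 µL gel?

Choose K₂HPO₄, and change your order of addition when you change the base. With this salt, a quick vortex of peptide into combined base and oligomer gives weaker gels. Mixing the phosphate into the peptide beforehand gives a swollen stiffness comparable to that obtained with the organic base N-methylpiperidin-3-ol (NMPO). Leave the K₃PO₄ on the shelf, since its gels are weaker even with premixing.

1. Prepare 37.5% (w/v) Collagel in water, 0.87 M K₂HPO₄, and 7% (w/v) oPNMA-10 in DMF.
2. Pipette 40 µL of the phosphate into 160 µL of the peptide, which gives 174 mM phosphate. Expect a white precipitate.
3. Mix thoroughly for at least 30 s, and keep going until the liquid is clear. This is the step to take most care over.
4. Only then add 200 µL of oligomer, and shake for 5 s. You now have your usual peptide and oligomer concentrations, with 87 mM phosphate.
5. Let the gel set in a flat-bottomed glass vial. It takes roughly seven minutes at 20 °C to reach a storage modulus of 1 kPa, about three times as long as with NMPO.
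6. Dry it for two days under ambient conditions and one day at 600 mbar.
7. Wash it for three days in phosphate-buffered saline before measuring stiffness.

To confirm the switch with your own stocks, cast three gels this way, three with phosphate in your old order, and three with NMPO, and compare them once swollen. If all the sets match, either order will serve. If both phosphate sets are soft, look again at the base dose and cure time. If the premixed discs are stiffer than the directly mixed ones, make premixing your new routine.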